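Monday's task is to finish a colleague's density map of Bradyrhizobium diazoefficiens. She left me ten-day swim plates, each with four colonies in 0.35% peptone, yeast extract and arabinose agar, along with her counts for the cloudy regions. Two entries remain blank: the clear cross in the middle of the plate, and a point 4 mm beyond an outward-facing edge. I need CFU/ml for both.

I must treat both places as potentially crowded, with about 10⁸ CFU/ml between colonies and 10⁷ at the outer point. If I assumed a broth-like visibility threshold and an exponential fall beyond it, I could underestimate the outer value 100-fold, because clear agar can hide abundant swimmers.

These are only rough expectations from one strain, so I will disperse each sample and plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶. Colonies divided by (0.02 × total dilution) will give my entries, with an uninoculated plate supplying the blank.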